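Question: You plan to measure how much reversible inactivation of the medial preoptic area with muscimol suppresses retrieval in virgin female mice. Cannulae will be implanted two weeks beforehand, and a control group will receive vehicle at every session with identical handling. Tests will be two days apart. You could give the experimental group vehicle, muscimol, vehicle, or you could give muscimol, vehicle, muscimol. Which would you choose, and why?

Model answer: Damage from repeated infusions is the familiar concern, but controls undergo just as many.

The important difference is the state in which each animal first experiences the task. Bracketing a treatment with untreated trials assumes that the opening trial merely observes. If it also trains, the behaviour may become less vulnerable before the treatment is ever applied.

Beginning with vehicle gives every female an unhindered opportunity to learn pup care. Muscimol's effect could then be smaller than it would be in a novice, understating her dependence on this region. This is only a possibility, since preoptic inactivation can disrupt even experienced parenting.

The grounds for caution come from a different circuit and rest on little evidence. With perifornical urocortin-3 stimulation, one unstimulated first encounter can establish parenting that the stimulation cannot subsequently overcome, probably through learning. There, females should be kept pup-naive and tested ON, OFF, ON against identically tested controls, and the deficit is expected mainly in the second ON session.

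I would therefore choose muscimol, vehicle, muscimol, piloting both orders if animals allow. Weaker suppression after a vehicle start would support the suspicion. I would permit no pup contact outside the five-minute tests, compare the groups in the middle session for lingering effects, and analyse the group-by-session interaction. Muscimol may act from the outset, but I would complete the third session even if the first showed nothing.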